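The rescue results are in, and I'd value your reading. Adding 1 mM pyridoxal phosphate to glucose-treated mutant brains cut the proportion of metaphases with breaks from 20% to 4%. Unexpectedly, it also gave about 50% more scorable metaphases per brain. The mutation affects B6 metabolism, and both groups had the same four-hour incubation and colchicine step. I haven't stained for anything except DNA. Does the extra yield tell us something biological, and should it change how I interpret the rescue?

The extra yield may well be biological, but it shouldn't change your conclusion that PLP suppresses breakage. Dilution alone can't explain the rescue, since adding 50% more undamaged metaphases would only take 20% down to about 13%.

My best bet is better arrest. In glucose-treated pyridoxal kinase mutants, many cells keep their spindles despite colchicine, and PLP partly corrects this, so more metaphases could accumulate. Your mutant may differ, so check. Alternatively, less damage may mean fewer cells held at the G2 checkpoint or dying, in which case your 20% may understate the damage. PLP may also improve chromosome morphology or stimulate division. Brain size and squash quality affect yield too, so check that the difference holds across brains and runs.

Start with your existing slides, coded, and count all mitotic figures per total nuclei, noting anaphases and the unscorable fraction. More anaphases without PLP point to failed arrest, which you can confirm by tubulin staining of parallel colchicine-treated brains. Otherwise, a higher mitotic index suggests a cell cycle effect, and an unchanged index with fewer rejects suggests spread quality.

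Next time, run mutant and wild type with and without glucose and PLP, using fresh, light-protected, pH-matched PLP. If spindles persist, include 1.7 mM tyrosine throughout in every group, as it partly restores arrest without apparently changing breakage. Stain for phospho-histone H3 without colchicine, checking that anaphases are present to exclude metaphase arrest. A rise confined to damaged brains there favours checkpoint relief, while a similar rise in untreated wild type suggests a general effect. Add gamma-H2Av to measure damage independently of mitotic entry.

For now, report the yield as a separate observation, with the brain as your replicate.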